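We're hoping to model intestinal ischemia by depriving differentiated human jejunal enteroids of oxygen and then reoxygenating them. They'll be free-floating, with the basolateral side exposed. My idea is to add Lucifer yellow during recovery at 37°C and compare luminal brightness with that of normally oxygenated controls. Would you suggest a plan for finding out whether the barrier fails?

Your healthy controls can light up too, because such enteroids accumulate this dye behind intact junctions. Not every lab finds this, so test it before the hypoxia run.

Load some controls, rinse three times in dye-free medium containing calcium, and divide them. Give half 2 mM EDTA for 30 minutes, and follow bright lumens against local background in both halves at 37°C. If the signal persists untreated but collapses with EDTA, load and rinse your hypoxia groups likewise, and take loss of retained dye as your measure of gross barrier failure.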